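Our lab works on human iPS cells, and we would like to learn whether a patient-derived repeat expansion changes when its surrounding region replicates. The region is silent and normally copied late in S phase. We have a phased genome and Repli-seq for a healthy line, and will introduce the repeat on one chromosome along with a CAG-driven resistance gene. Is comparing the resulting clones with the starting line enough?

No, because that comparison adds the marker's effect to the repeat's. A marker that advances replication could even hide a delay caused by the expansion.

If you can excise the marker before profiling, its promoter matters little. Otherwise, switch to sequence-verified human PGK, driving a compact resistance gene with a polyA signal and no long gene downstream. Do not settle for mouse PGK as the gentle option. In mouse ES cells, both it and CAG can make late chromatin replicate sooner, whereas human PGK is generally neutral unless it drives a long transcript.

That guidance may not carry over to human iPS cells, so validate it with a repeat-free cassette at the identical position. Use your phased variants to get log2(early/late) for each haplotype at 50-kb resolution, with biological replicates. Take edited minus unedited, and subtract the corresponding value from the starting line. The repeat-free clones should be indistinguishable from zero, both bin by bin and across the region. For a very late region, confirm this with multi-fraction Repli-seq, since two fractions can miss small changes.

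Finally, look for readthrough in haplotype-resolved nascent RNA from both lines. Take the cassette out if the control moves or the repeat raises transcription.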